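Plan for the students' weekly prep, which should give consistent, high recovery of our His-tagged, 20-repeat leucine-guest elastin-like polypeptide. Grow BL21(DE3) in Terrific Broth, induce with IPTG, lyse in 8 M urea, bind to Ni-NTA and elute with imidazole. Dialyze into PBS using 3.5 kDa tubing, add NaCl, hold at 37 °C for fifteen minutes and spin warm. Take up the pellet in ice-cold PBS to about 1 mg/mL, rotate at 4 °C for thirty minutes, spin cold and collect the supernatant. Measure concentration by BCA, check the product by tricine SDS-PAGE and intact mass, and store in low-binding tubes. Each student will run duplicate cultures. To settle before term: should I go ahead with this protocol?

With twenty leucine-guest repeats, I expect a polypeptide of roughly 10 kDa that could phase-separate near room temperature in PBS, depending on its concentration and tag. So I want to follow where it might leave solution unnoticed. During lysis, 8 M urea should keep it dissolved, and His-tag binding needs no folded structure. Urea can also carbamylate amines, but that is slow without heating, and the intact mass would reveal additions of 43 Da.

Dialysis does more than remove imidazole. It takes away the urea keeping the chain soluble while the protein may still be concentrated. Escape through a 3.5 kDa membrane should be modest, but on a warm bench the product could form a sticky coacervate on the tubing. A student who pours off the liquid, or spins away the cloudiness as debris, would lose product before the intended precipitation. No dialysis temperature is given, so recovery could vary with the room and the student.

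That loss is avoidable, since everything in the bag is meant to go forward to the salt step. The cold spin is different, because its pellet is deliberately thrown away. Will the product really have redissolved by then? Knowing where a chain aggregates on warming does not tell me where it comes apart on cooling. Salt, fifteen minutes at 37 °C and centrifugation could pack these leucine-rich chains into a dense mass that releases them slowly, or only well below the temperature at which it formed. With a transition near room temperature, 4 °C may not be cold enough, and rotation does little to break up a pellet.

Whatever stayed aggregated would leave with the contaminants, in amounts depending on each student's handling, while the supernatant still gave a clean band and the right mass. Results with such polypeptides vary between labs, so this is a risk to check on your construct.

I would make two changes. Warm only until the sample clouds, then spin and chill promptly, and bath sonicate the resuspended pellet on ice for about thirty minutes before the cold spin. Try this on a small portion before term, comparing cold supernatant and pellet on a gel, and dilute and sonicate again if product remains insoluble.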